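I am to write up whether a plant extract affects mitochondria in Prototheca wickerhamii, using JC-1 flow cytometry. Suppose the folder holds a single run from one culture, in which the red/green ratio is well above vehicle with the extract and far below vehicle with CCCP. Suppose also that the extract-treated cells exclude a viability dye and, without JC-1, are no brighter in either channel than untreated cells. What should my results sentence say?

A JC-1 ratio gives the direction of a change in potential only if a known depolarization pushes it down in the cells being measured. I need to check that here, because in one strain of this very alga, under one staining protocol, CCCP can push the ratio markedly up. Nobody knows why. If my CCCP tube had risen, stayed flat or been missing, I could claim no more than a possible mitochondrial perturbation of unknown direction.

So what did that tube do? It fell far below vehicle, and it came from the same culture and run as the extract samples. The dye is responding the right way in these cells.

Two things could still spoil the comparison, namely damaged cells and fluorescence from the extract. The viability stain covers the first, and the samples without JC-1 cover the second.

I have no reason to withhold a direction or rework the staining. I will show both controls in the figure and write that the extract raised the red/green ratio, indicating mitochondrial hyperpolarization.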